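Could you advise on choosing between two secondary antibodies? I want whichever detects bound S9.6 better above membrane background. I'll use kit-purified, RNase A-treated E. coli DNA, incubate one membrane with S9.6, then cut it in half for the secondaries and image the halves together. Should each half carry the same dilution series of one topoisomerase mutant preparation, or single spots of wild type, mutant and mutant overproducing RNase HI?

Unequal exposure would be the usual worry, but imaging the halves together takes care of that.

You are using a signal that more than one material can produce, and such signals exaggerate whichever component gets the credit. A dividing cell's weight gain can likewise overstate biosynthesis, probably because swelling brings in ions. In these blots, double-stranded RNA can survive RNase A, bind S9.6 and even fade with RNase HI overproduction. Measuring hybrids therefore takes RNase III digestion, counting only what RNase H then removes.

That error requires a claim about hybrid amounts, though, and you are making none. Your spots may well contain RNA, but both halves get the same material, and a secondary recognises S9.6 whatever it is holding. Use the dilution series, with no added digests, and choose the antibody that shows the most dilute spot clearly above background.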